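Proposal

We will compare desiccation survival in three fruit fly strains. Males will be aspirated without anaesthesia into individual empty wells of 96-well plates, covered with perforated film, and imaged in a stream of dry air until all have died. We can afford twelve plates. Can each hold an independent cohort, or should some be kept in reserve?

Review

Anaesthetic after-effects are the usual objection, but these flies are loaded awake.

I also considered whether one enclosure might penalise the strains unequally for reasons unrelated to the trait. A shared medium does that in mouse pituitary cultures, where the adult recipe holds back newborn cells. In long fly assays, sealed wells appear to kill susceptible strains through condensation. Larger wells don't help, and the remedy, fresh plates every 2–3 days, would consume your supply.

Those droplets need a source of water, however, and your wells contain no food and sit in dry air. No plates are needed for transfers. Use all twelve for independent cohorts, with every strain on each plate, and record without interruption.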